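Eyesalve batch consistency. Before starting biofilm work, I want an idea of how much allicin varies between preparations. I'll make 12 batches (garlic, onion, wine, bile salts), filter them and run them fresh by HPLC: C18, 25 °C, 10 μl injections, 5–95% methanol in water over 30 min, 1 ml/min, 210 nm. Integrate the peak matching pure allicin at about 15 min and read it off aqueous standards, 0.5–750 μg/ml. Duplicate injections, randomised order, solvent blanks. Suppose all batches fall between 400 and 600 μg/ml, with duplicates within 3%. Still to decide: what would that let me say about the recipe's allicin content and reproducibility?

I could say that the fresh, filtered recipe contains roughly 500 μg/ml allicin (about 3 mM) by this assay, and that it is reasonably reproducible, with all 12 batches within 20% of that midpoint and at most 1.5-fold apart.

Duplicates within 3% mean that batch differences much larger than this reflect the preparations themselves. Randomised order keeps drift from following batch order, the blanks cover carryover, and all values lie inside the calibration range.

Could the mixture shift allicin away from the retention time of the aqueous standard, so that I pick the wrong peak? That would need the sample to alter conditions on the column substantially. I am injecting only 10 μl of a mostly aqueous liquid into a flow of 1 ml/min, so the wine's ethanol and acids are diluted and washed through long before 15 min. Allicin is neutral, making its retention insensitive to sample pH, and any bile salt micelles disperse on dilution. It should be held at the column inlet and released by the gradient just as the standard is, so matching retention times is reasonable here.

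I'll report the mean, standard deviation, range and between-batch coefficient of variation, using each batch's duplicate average (n = 12). For preparations made this way from these ingredients, that is consistent enough to start the biofilm work with fresh batches.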